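Hamster cells lacking certain surface sugars are meant to serve as negative controls in binding tests. However, sugar-producing cells of unknown origin can overrun the stock within weeks, so that binding appears independent of sugar.

Similarly, yeast induced to rearrange a chromosome can yield mostly unrearranged colonies under stress. Rearrangement harms many cells, which probably enriches those that avoid it. Both populations end up differing from their labels after growth.

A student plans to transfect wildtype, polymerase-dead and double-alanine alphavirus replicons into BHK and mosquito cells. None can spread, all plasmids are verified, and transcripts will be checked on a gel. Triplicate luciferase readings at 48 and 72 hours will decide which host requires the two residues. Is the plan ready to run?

Notice that identity is checked only before multiplication, when a faster-growing minority would still be invisible.

| Intended type | Possible replacement | Misleading readout |
|---|---|---|
| Sugar-free cells | Sugar producers | Binding |
| Rearranged yeast | Escapers | Colony count |
| Mutant RNA | Wildtype revertants | Luciferase |

The error would flatter the mutant, and the dead control, which never replicates, cannot expose it.

The plan needs an addition, because wildtype sequence can dominate by 48 to 72 hours in only one host, making residues that both need look host-specific. Save input RNA, and harvest cells at 24 hours and with each reading. Remove DNA, then sequence RT-PCR products from the input and every condition with signal. Examine the peaks, since consensus calls hide mixtures. Where wildtype rises, score reversion and exclude those readings from estimates of mutant fitness.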